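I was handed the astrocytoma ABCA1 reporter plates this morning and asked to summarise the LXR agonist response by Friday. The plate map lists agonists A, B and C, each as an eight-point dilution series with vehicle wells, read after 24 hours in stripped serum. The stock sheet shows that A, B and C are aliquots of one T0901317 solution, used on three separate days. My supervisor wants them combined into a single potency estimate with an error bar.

My first thought is whether these belong together. Combining LXR ligands goes wrong when different molecules are assumed to act alike because of a label or scaffold. BE1218, for instance, may partly induce this kind of reporter while its relatives GSK2033 and SR9238 suppress it. With a panel like that, I would need each compound's signed response before forming groups.

But the stock sheet settles it. All three series contain the same molecule from the same solution, tested under the same conditions. They are replicate experiments, so I can combine them as requested, with no reason to order coactivator assays.

I will divide each reading by that day's vehicle mean and fit a four-parameter logistic curve for each day. After checking the residuals and that both plateaus are covered, I will average the three log EC50 values. Their 95% confidence interval is the mean ± 4.30 × SD/√3. I will convert the mean and limits back to concentrations and send those with the three curves.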